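Reading hastily, I would take several bile acid conversion genes in stool as proof that the gut bacteria perform that conversion. Yet in short bowel syndrome, those genes turn up even when the products are nearly absent. Other bacteria probably supply similar genes, and a more selective one, baiE, is a better guide.

The mouse driver Atoh1-CreERT2 misleads too. It marks touch-sensing Merkel cells in skin, but in the mouth it can label mostly other cells, whose pressure responses get credited to Merkel cells. Both identifiers collect extra members in an unfamiliar setting.

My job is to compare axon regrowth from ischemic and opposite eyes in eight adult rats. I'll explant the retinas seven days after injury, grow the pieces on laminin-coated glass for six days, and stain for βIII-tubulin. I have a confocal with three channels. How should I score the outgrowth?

So far, I too have just one identifier, applied to disturbed material. Anything else that carries it will be booked to my target. Tubulin corresponds to the widespread genes or the driver, and axons to the true converters or Merkel cells. If injury adds other labeled cells, I'll overestimate regeneration.

The reading can't tell me which cells, but in retina they are known. Ischemia increases the migration of Müller cells and astrocytes, some of which express βIII-tubulin, so stained area can grow with no additional axons.

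I'll use my other channels for the glial marker GFAP and nuclei. On coded images, I'll count thin, tubulin-positive, GFAP-negative fibers crossing a line 200 µm out, resolving overlaps in confocal sections. Then I'll average five to eight explants per retina and compare eyes within each rat.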